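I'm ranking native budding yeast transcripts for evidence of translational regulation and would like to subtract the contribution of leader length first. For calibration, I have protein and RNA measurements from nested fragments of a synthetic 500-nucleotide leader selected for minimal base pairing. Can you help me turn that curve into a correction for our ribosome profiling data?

Nested fragments inherit their parent's biases, and selecting against pairing can enrich cytosine-rich repressive motifs. Longer fragments collect more copies, so your correction could make long native leaders look falsely activated. Recalibrate with unpaired leaders lacking those motifs and upstream start codons, junctions included. Preserve the first 45 nucleotides and start context, changing only the intervening length. Anticipate roughly a halving across 50 to 500 nucleotides, but use your own measurements. Even that curve may not transfer to structured native leaders, so check which candidates persist with and without the correction.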